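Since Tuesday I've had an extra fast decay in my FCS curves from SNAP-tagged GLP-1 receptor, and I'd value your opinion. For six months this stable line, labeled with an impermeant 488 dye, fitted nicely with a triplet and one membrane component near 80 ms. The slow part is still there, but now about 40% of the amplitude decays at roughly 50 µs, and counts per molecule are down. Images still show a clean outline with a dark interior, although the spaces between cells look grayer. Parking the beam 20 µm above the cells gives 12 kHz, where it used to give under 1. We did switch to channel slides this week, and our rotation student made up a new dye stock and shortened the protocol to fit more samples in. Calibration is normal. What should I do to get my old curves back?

You almost certainly have free dye in the medium. The 50 µs decay, gray gaps and 12 kHz above the cells all fit. Shortened washes in channels that exchange poorly are the likeliest cause, possibly helped by an overconcentrated stock.

1. Restore the old protocol and check the stock concentration by absorbance. About 1 µM for 15 to 30 minutes is typical, but use whatever worked before.

2. Wash by flowing through the channel, adding at one port and withdrawing from the other without letting it run dry. Do three rounds of at least three channel volumes, five minutes apart, with warm medium containing serum or 0.5% BSA. Finish in imaging buffer, emptying both reservoirs of old liquid.

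3. Park 20 µm above the cells before recording, and keep washing until you are below 1 kHz. This makes a good routine check for your student.

If the background creeps back, dye is probably leaching from the slide or reservoirs, so flush just before measuring. If it persists, compare old and new stocks in your old dishes to separate dye from slide.

Counts per molecule should recover as the background falls. This week's slow diffusion times are probably salvageable by adding a fast 3D component, but I wouldn't trust the particle numbers or brightness.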